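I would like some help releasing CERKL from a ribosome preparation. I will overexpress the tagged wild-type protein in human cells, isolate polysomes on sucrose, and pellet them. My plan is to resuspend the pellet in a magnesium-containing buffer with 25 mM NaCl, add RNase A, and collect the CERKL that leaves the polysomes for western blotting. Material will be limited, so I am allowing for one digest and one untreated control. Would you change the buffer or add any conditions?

RNase A releases CERKL from isolated polysomes at low salt, even at 25 mM NaCl, so your buffer suits the job.

Extra salt becomes important when you immunoprecipitate overexpressed CERKL from whole lysates or cytoskeletal fractions. There, PABP, HSP70 and RPS3 stay attached after digestion at 150 mM NaCl, and it takes RNase together with high salt to reduce their binding. Calling those partners RNA-independent from the ordinary digest would be a mistake. You are starting from isolated polysomes, where the ordinary digest already works, and a salt series would only use up your sample.

1. Resuspend the pellet gently on ice in your 25 mM NaCl buffer. Keep the magnesium, and leave out any RNase inhibitor used during isolation.
2. Remove clumps with a brief spin, save a little as input, and divide the remainder equally between two tubes.
3. Add RNase A to 100 µg/mL in one tube and the same volume of buffer to the other. Take care not to carry enzyme into the control.
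4. Incubate both under identical conditions, for example for 15 to 30 minutes at room temperature, and return them to ice.
5. Run them on matching sucrose gradients in the same buffer, and collect fractions while following ultraviolet absorbance. Check that the polysome peaks collapse in the digest and remain in the control.
6. Blot equal proportions of each fraction for CERKL alongside the input. Look for a shift out of the heavy fractions into lighter ones after digestion.

The untreated tube shows how much CERKL comes loose through handling alone. A shift beyond that is RNase-dependent release and needs no confirmation at higher salt. Go ahead with your two tubes at 25 mM NaCl, and pool the lighter fractions that contain the released protein.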